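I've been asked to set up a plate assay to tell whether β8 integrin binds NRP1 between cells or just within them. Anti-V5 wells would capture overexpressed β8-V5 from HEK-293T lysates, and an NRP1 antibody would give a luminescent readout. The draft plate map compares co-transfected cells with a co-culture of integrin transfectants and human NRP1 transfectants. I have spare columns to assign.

Plate capture is still co-precipitation, so dark co-culture wells wouldn't establish same-cell binding. β8 detectably retrieves its neighbours' NRP1 only when its own cells also make Nrp1. I can't predict the luminescence, because the evidence is one pair on blots without quantification.

I'll add β8-plus-rat-Nrp1 cells grown with human NRP1 cells, using a detection antibody checked for human specificity. Further columns get empty-vector neighbours and lysates combined after separate lysis, covering false detection and association in solution. I'll score intercellular association only if a co-culture clearly exceeds both controls.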